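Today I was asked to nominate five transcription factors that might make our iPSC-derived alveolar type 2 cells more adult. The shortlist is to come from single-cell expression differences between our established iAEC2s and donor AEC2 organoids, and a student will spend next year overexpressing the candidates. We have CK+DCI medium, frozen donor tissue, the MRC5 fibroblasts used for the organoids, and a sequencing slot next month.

My shortlist will inherit whatever the culture does to these cells. If I give both populations MRC5, the iAEC2s will lose SFTPC and NKX2-1 within a week, and some will become KRT17-positive transitional cells. We could spend a year correcting deficits I introduced.

So I'll keep iAEC2s feeder-free and plate them seven days before capture, starting donor cocultures twenty-one days before capture to align confluence. Candidates could still reflect feeders or culture age. The evidence comes from a single line, so I'll first check both markers in a weeklong coculture.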